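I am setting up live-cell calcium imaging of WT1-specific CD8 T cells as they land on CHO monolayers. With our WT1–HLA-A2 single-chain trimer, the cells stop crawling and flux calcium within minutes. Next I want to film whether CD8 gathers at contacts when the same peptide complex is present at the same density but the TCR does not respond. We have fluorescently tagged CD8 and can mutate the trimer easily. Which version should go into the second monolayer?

A T cell can flux calcium in response to very few ligands, so a partly impaired trimer spread across a monolayer may still trigger it. You need recognition abolished. The customary K66A mutation is unreliable for that, because its effect depends on the peptide and receptor. It can also reduce surface trimer despite the linked peptide, which could itself alter CD8 accumulation.

Build V152E in your WT1 trimer, using mature heavy-chain numbering. It is a better prospect for complete silence with normal display and CD8 function, although it has been validated for few TCRs.

Before filming, run a three-hour coculture and require untransfected-level CD107a, IFN-γ and TNF. Confirm this with stable clones matched to wild type at high HLA-A2 density, then compare their calcium traces with those on untransfected monolayers. To establish that CD8 still works, check that a nonstimulatory V152E trimer strengthens the response to scarce wild-type agonist on the same cell.

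Keep agonist out of the control monolayer itself, because that same enhancement would confound your movies.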